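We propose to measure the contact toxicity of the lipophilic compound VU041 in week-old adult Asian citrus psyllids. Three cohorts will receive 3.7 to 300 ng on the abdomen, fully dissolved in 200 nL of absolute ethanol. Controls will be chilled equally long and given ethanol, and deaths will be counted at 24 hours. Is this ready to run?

Chilling injury is the obvious concern, but your matched controls cover it. I am less comfortable that the dose must cross an intact covering. An agent held up outside makes whatever lies within seem unresponsive. Microscopists meet this when biofilm clusters stain only at their edges, probably because dye enters poorly, and biomass is undercounted.

Your covering is the waxy cuticle, and you risk discarding a potent compound. VU041 in ethanol can look harmless even at your top dose, yet kills at tens of nanograms with a trace of nonionic surfactant, probably through better spreading and uptake.

Please revise the vehicle before considering higher doses or another solvent. Bring 100 µL of Tween-80 to 10 mL with ethanol, then dilute that hundredfold in ethanol. Use this 0.01% vehicle for every dose and control, and confirm that control mortality stays below 10%.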